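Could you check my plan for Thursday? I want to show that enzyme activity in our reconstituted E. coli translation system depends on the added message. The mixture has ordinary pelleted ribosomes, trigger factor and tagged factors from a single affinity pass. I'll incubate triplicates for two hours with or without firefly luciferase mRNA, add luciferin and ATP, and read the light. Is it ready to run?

Your comparison assumes that the reagents lack the activity you're making. If they brought some along, the blank would rise and the message would seem less important. That happens with nucleoside diphosphate kinase, which E. coli makes for itself. It can persist in trigger factor despite stringent repurification, so people testing that gene omit the chaperone, purify the other proteins twice and wash their ribosomes with salt and detergent, at some cost in yield.

But carryover needs a source, and E. coli has no firefly luciferase to pass on. Your reagents can't inherit that activity from their host. Keep the trigger factor, the single-pass proteins and the ordinary ribosomes, and run the triplicates on Thursday, comparing light directly against the no-message wells.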